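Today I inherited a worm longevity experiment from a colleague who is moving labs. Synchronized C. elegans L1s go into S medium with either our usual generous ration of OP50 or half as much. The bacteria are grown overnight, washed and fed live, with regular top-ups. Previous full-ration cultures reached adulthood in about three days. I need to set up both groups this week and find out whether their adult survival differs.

Will the larvae grow up on half ration? I would question that with heat-killed bacteria, where a twofold reduction can be enough to cause dauer arrest. Ours are fed live, however, and a generous live ration leaves room for far greater dilution than this. I have no reason to add a calibration run or postpone restriction until adulthood. I will seed both groups at L1 at equal density, note when they become adults as I always do, and score deaths every other day for the usual survival comparison.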